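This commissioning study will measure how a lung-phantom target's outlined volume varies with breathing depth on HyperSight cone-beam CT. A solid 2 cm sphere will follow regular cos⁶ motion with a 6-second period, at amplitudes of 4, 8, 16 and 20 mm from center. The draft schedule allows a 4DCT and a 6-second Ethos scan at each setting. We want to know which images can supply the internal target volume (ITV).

A hasty analysis would take the fast contours as nearly complete, allowing only for a faint inhale tail. At 16 and 20 mm, that can miss about two-thirds of the ITV. With this setup, the envelope collapses to little more than the sphere somewhere between 10 and 15 mm, so agreement at small amplitudes cannot be extrapolated. Too few projections of the inhale positions is the probable reason.

We will therefore add a scan of about 60 seconds at each setting, since this closely recovers the volume for regular motion up to 20 mm. Metal artifact reduction will stay off, because it can bring on collapse by 10 mm.

Each scan will be thresholded at −600 HU and edited at level −375 HU and width 625 HU. After registration on the phantom body, we will divide its volume by that on the 4DCT maximum intensity projection, reporting each amplitude separately.

Fast scans will be accepted at 4 and 8 mm once checked against 4DCT. For the larger motions, we will specify the slow scan and retain the 4DCT ITV.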